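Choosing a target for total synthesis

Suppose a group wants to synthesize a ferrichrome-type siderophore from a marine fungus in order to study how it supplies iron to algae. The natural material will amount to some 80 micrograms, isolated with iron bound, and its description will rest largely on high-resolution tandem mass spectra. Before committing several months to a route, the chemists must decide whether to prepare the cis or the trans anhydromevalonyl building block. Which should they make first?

The choice of building block depends on a geometry that the most convenient measurements are unlikely to supply. The isomers have equal masses, their iron complexes do not appear to fragment diagnostically, and NMR calls for about a milligram. The best early guide is fragmentation of the ligand after its iron has been removed.

In this state, the trans compound desferrirubin eliminates an internal hydroxyornithine without losing any acyl groups. Its cis isomer, desferrirhodin, predominantly loses between one and three acyl groups. Epichloënin A, also trans, follows the rule. This evidence is confined to one instrument and does not establish the behavior of other cis or mixed molecules, so the pattern must be looked for in the marine compound rather than assumed.

Because recovery is uncertain, only part of the sample is processed initially. The aqueous complex is heated with 8-hydroxyquinoline at 60 °C for 30 minutes and extracted five times with chloroform, and the aqueous phase is purified by C18 HPLC. Where the family is doubtful, a separate portion is kept at pH 12 for an hour at room temperature and overnight at 4 °C. Its survival weighs against ester-linked siderophores, another possible source of hydroxyornithine loss.

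The [M+H]⁺ ions of the sample, desferrirubin and desferrirhodin are then examined under the same conditions. A 1.5 m/z isolation window and a resolving power of 100,000 are suitable, with ion-trap CID spectra at 35% relative energy averaged together with HCD spectra from 5–75%.

A pronounced precursor-to-fragment difference of 130.074 Da indicates trans and must not be confused with 130.063 Da, the loss of acyl plus water. Serial losses of 112.052 Da occur with either geometry and suggest cis only when they dominate a sparse spectrum with little hydroxyornithine loss.

If the standards diverge clearly and the sample agrees with one, the group should make that building block first, treating the target as provisional because agreement cannot prove all three chains identical. Without such agreement, it should isolate enough for NMR before starting the synthesis.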